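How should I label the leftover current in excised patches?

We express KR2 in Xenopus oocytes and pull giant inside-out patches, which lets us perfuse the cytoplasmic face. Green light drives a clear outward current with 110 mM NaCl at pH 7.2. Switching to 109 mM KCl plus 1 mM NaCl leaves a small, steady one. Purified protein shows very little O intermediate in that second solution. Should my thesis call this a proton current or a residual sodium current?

Best answer: You cannot choose yet, because part of it is probably carried by potassium. KR2 transports that ion poorly, but you are offering about a hundred times more of it than sodium, directly at the uptake side.

Add a perfusion line containing 1 mM NaCl and 109 mM chloride salt of N-methyl-D-glucamine (NMG), which the pump does not carry. Keep pH and ionic strength equal, and run all three solutions over one patch. The potassium contribution is the photocurrent in KCl minus that in NMG. Repeat this with the purified protein, where potassium should lift O slightly above an almost flat baseline.

The weak O band is no argument for protons, since its height can shift without any matching shift in pumping. Instead, step the bath from pH 6 to 9 in NMG, using a known proton pump as a positive control. An unchanged stationary current argues against protons, unless their affinity is very high.

Labs disagree on this, so see whether your current actually rises with graded potassium at fixed sodium.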